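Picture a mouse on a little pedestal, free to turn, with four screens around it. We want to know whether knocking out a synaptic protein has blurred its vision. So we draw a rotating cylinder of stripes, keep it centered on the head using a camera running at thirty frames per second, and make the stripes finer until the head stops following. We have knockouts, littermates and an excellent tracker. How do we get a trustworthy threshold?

These data come from a loop: the mouse moves the picture, and the picture moves the mouse. Whenever we recenter, stripes grow on one side. Do that quickly and it can resemble something rushing closer. The mouse jumps, the cylinder follows, and the mouse jumps again. You might record that agitation as poor eyesight.

So resist your instinct to minimize lag. Place the center at the average of the last twenty head positions, and keep stripe rotation and scored head angles out of that average. Avoid speed-adaptive filters and dead zones, which let the big jumps through.

Now tune with living mice, because a video cannot be startled. Plot head and center together, and widen the window until they stop setting each other off. The evidence here is only qualitative, so trust those plots over the number twenty. Use one window for both genotypes, and recheck when software or timing changes.

What does slowness cost? Trailing by one centimeter with screens twenty-five centimeters away briefly changes spatial frequency by up to about four percent.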